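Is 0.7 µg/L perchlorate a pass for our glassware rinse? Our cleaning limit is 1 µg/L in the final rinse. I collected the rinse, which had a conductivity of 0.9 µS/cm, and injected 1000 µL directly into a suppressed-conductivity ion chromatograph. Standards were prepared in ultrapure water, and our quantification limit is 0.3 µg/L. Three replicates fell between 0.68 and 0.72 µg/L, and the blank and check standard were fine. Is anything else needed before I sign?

Correcting this upward would wrongly fail clean glassware. Large injections can read 30–50% low near 1 µg/L when tap-water levels of chloride, sulfate and carbonate put perchlorate on their tail, and larger volumes or lower concentrations make that worse. At 0.9 µS/cm, however, your rinse contains almost no salts, so it matches your standards. Report 0.7 µg/L and sign the pass.

Reports of that loss are mixed across labs. If you ever analyse tap water, check it by comparing a 1 µg/L spike in that matrix with an equal ultrapure-water standard.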